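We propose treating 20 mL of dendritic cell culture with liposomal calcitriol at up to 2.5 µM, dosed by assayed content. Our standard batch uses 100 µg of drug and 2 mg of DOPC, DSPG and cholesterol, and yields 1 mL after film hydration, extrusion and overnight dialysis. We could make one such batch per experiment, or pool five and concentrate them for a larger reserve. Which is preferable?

The choice turns on yield through purification. Where a membrane holds a drug poorly, most is discarded, and a seemingly generous batch becomes too dilute to use. Calcitriol suffers this in cholesterol-containing DSPC liposomes of either charge, which keep about 2%, probably because saturated chains pack too densely to admit it.

Your membrane, however, is based on unsaturated DOPC, and your drug-to-lipid ratio and procedure are those under which it keeps about 60%. One batch should contain about 145 nmol. Even with every well at the top dose, you need only 50 nmol, or about 0.35 mL, which is under 2% of the culture volume. Pooling and concentrating would consume drug and time for no benefit. Go ahead with the single standard batch.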